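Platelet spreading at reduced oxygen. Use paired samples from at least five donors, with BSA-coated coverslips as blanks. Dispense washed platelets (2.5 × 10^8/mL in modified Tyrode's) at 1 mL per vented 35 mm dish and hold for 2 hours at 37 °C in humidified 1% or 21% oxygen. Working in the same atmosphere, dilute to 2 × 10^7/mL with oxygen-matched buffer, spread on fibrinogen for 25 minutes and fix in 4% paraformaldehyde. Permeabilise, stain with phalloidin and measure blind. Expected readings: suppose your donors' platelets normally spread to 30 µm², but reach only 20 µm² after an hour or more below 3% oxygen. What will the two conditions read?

The suspension must lose its oxygen early enough to leave an hour below 3%. One millilitre in a 35 mm dish is only about 1 mm deep, and diffusion across that layer should bring it below 3% in roughly 10 minutes, helped by platelet respiration. Even if headspace exchange and oxygen released from the plastic stretched this to 30 minutes, 90 minutes of exposure would remain. Dilution with matched buffer and spreading in the same atmosphere prevent reoxygenation before fixation. Expect mean areas of about 30 µm² at 21% oxygen and about 20 µm² at 1% oxygen.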